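Jaccard similarity is meant to show how repeatably populations evolve, by dividing their shared mutated genes by all their mutated genes. Short-lived mutations confined to one population add only to the total. A treatment rich in them scores poorly even if its permanent changes are just as repeatable.

Height retained during fungal infection is meant to reveal resistant plants. Yet Arabidopsis families that stand up best to Verticillium can be the most colonised, probably because quick development goes with both outcomes.

Either ranking can be driven by a characteristic outside the question being asked.

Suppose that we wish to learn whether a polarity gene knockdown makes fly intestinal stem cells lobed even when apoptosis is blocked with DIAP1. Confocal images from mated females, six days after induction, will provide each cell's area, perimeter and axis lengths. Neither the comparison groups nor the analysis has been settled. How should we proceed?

Lobing, too, travels with an outside characteristic. As transient mutations depress similarity, large area goes with a lower form factor (4π × area/perimeter²) in every genotype. Moreover, DIAP1 can increase stem cell area by itself, through means still unknown. Comparing protected knockdown cells with ordinary controls could thus exaggerate the surviving defect.

Large cells cannot simply be discarded like transient mutations, since enlargement may be a real knockdown effect. Instead, image controls, each manipulation singly, and both together. Measure any remaining enlargement against DIAP1 alone. Then compare form factors within a common band of areas, with guts as replicates, consulting aspect ratio to distinguish lobing from elongation. If both knockdown groups are similarly deformed, and more so than equally large DIAP1-only cells, apoptosis is probably not the main cause.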